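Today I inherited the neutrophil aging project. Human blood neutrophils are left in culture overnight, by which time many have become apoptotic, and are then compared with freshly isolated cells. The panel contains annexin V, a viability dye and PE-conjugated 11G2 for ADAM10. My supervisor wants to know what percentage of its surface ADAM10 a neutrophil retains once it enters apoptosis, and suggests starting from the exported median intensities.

My two populations differ in exposed phosphatidylserine, which matters with this clone. Apoptotic T cells can turn nearly 11G2-negative while their ADAM10-dependent shedding increases, probably because the lipid brings the epitope too near the membrane. That explanation is unproven, and I need to check neutrophils myself, but dividing these medians could mistake hidden protein for missing protein. More antibody would not solve that.

My priority is therefore an independent measurement. I will sort intact annexin-positive and annexin-negative cells, check caspase status, and label equal numbers on ice with membrane-impermeant biotin. After quenching, I will lyse, pull down with streptavidin and run a denaturing blot for mature ADAM10. An unbiotinylated sample and a cytosolic protein will serve as controls.

For both blot and cytometry, I will divide the background-subtracted apoptotic signal by the background-subtracted live signal. If 11G2 falls much further, masking is likely. If they fall together, the loss is probably real. Until then, I can report only 11G2 epitope accessibility, and the percentage retained stays unknown.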